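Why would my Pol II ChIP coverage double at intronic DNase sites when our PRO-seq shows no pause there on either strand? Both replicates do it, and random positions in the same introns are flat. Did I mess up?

Probably not. The likeliest cause is accessibility bias, since open chromatin shears and is recovered more readily, which can easily give twofold. Random intronic positions don't control for that, and IgG can be too sparse to show it.

1. Plot matched input over the DNase sites and random positions. A similar rise indicates bias, so test whether ChIP reads per input read differ between them, and compare sites matched for accessibility.
2. If enrichment remains, rule out an input dip, then confirm with an independent assay, since active regions can immunoprecipitate nonspecifically.
3. If confirmed, these may be enhancers holding Pol II that isn't transcriptionally engaged, or crosslinking to it at contacted promoters. PRO-seq would show neither at the enhancer. Split sites by H3K27ac and check TBP data for preinitiation complexes.

Confirm that your PRO-seq shows sharp promoter pauses when plotted by RNA 3′ ends. If so, trust it on pausing and don't interpret the ChIP bump as stalled polymerase.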